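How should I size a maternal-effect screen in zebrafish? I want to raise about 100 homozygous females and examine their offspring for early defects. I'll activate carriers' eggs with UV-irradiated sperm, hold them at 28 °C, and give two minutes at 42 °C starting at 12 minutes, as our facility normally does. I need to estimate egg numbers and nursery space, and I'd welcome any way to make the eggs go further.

Try starting the shock at 18 minutes before you fix those numbers. Zygotes don't tolerate heat equally throughout the first cycle. Of gynogenetic diploids that look normal on day one, about three-fifths inflate a swim bladder with that timing, compared with two-fifths with yours.

Don't cut your egg estimate on that basis alone. Those fractions leave out everything lost before day one, so the benefit per egg is unsettled. Nor should you expect the resulting larvae to reach adulthood at a better rate.

Fertilize several clutches in vitro and split each evenly between 12 and 18 minutes, adding 16 and 20 if you have spare eggs. Record starting egg numbers, check ploidy with chromosome spreads, and count larvae with swim bladders per egg. Since you need mothers, rear the groups separately and count fertile females too.

Your egg requirement is 100 divided by fertile females per egg, and the larval counts will set your nursery space. Switch if 18 minutes or a nearby time delivers more breeders per egg. Failing that, size the screen around your 12-minute routine.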